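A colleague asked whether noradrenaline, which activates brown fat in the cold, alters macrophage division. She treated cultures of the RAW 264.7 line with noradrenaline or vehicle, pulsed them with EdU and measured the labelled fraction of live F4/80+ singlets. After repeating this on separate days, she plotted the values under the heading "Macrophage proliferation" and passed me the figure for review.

Her heading can stay. This readout misleads when F4/80 also captures cycling monocyte-derived dendritic cells, as it can in digested brown fat from cold-exposed mice. In that tissue, the labelled cells must be identified before anyone credits macrophages with dividing. Her cultures contain a single macrophage line, so there is no second population to supply the signal, and dendritic cell markers would add nothing. She should compare treated and vehicle fractions, paired by day, and report the outcome as the effect on proliferation in this line.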